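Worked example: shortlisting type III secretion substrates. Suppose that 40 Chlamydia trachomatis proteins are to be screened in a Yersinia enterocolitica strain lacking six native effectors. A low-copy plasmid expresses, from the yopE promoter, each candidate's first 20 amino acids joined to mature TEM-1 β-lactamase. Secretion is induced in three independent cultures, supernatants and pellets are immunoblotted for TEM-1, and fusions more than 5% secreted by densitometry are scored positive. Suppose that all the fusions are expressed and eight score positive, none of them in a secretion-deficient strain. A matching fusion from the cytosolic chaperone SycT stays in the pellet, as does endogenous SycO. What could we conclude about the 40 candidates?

Let's start with how a fusion could reach the supernatant. Mature TEM-1 lacks its own signal peptide, so it needs either an export signal from the candidate or a leaky bacterium. For leakage to explain our positives, more than 5% of the fusion would have to spill out, yet SycO and the SycT fusion stay in the pellet. All eight also fail to score in the secretion-deficient strain, which ties their export to the type III machinery.

Next we can ask whether 20 residues give each candidate a fair chance. Type III signals generally lie at the extreme N terminus, and roughly the first 15 residues of Yops such as YopE suffice to export a reporter. Downstream chaperone-binding regions matter more for injection into host cells and for competing with other effectors. Here we are measuring secretion into medium, with six competitors removed. Length would undermine the screen if most signals needed more than we supplied, which is unlikely, and our eight positives show that chlamydial segments this short can work. We could still miss an individual protein that needs a longer sequence or a chlamydial chaperone, but that takes nothing from the positives.

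Finally, a segment that works on TEM-1 might be buried in its parent protein, or attached to a domain too stable to unfold for export. That could remove some candidates later, which is acceptable for a shortlist.

We conclude that eight of the 40 carry N-terminal sequences sufficient for type III secretion in Yersinia and should be shortlisted as likely substrates. The other 32 were expressed but showed no signal passing our threshold, so they rank lower without being excluded. We would next test the eight as full-length proteins, then look for their secretion during chlamydial infection.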